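Any step that copies or captures sequences may favour some over others, and it will favour the same ones each time. The output then reflects ease of recovery as well as abundance.

Some single-cell assays, for example, count a gene's RNA with several probes. Although these target the same gene, one may supply nearly all the counts, possibly because it binds or reaches its site better. Genes with fewer working probes read low, however many cells are measured.

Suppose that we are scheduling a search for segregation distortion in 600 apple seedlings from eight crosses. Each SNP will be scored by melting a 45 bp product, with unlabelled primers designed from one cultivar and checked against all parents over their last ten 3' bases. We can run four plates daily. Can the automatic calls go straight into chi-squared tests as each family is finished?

Those tests assume that two sequences are recovered equally, yet the primers' outer portions are unchecked. A primer corresponds to a probe, and an allele that binds it weakly to the gene that reads low. Miscalled heterozygotes would swell one homozygous class and mimic the very distortion being sought. More seedlings would only make the artefact more significant. Unlike probe counts, a melt curve offers no separate signals to filter afterwards, so the schedule needs a validation stage.

Limited evidence shows that even a mismatch at a primer's 5' end can draw a heterozygote's curve toward the homozygote of the matched allele, probably by delaying amplification of the other. Check the full length of both primers, then melt about two dozen plants, including the parents. Rerun any marker showing more than one heterozygote shape. With outside primers, sequence about 500 bp from each curve group, apparent homozygotes included. Replace assays with variable primer sites before running the families.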